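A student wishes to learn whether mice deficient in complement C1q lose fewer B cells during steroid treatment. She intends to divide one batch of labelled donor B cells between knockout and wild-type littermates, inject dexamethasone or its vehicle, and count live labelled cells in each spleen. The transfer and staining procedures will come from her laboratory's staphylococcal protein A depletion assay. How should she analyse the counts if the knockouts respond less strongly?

Use the ordinary comparison of knockout and wild type, with vehicle controls for each. Assign treatments at random, collect all spleens at the same interval, and express each treated animal's depletion as 1 − (treated recovery / mean vehicle recovery of that genotype). Separate baselines keep differences in engraftment from being mistaken for differences in drug response.

More is needed when an agent relies on the recipient's antibodies. Protein A must bind IgG to remove its target B cells. It works poorly in C1q-deficient mice, yet reaches wild-type efficiency once they receive human polyclonal IgG. With that agent, one compares IgG amounts and subclasses and, if they differ, supplies both genotypes with the same IgG before attributing anything to C1q.

The student is borrowing only the transfer and staining procedures. Dexamethasone is a small molecule that acts through the intracellular glucocorticoid receptor and does not use antibodies to do so. She should run her four groups as planned and report a reliably smaller loss as reduced steroid-induced depletion in C1q-deficient hosts.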